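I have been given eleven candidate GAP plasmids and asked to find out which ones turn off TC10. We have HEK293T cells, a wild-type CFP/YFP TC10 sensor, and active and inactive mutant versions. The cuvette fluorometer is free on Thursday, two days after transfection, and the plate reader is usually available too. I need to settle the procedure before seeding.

Most people would trypsinize each dish and read the suspension, and that was my first thought. But overexpressed TC10 sensor is almost fully active in attached HEK293T cells, and trypsinization alone drops it to baseline. A real GAP would have nothing left to lower. Treating every dish alike would just put them all on the floor, and I cannot count on ice to help.

So I will seed coated, clear-bottom plates and leave the cells there. At 48 hours I will rinse, fix in 3.7% formaldehyde for 15 minutes, wash, and read from below under PBS, with live attached wells to check the fixation. Exciting at 433 nm, I will take blank-subtracted 527/475 nm emission as R.

Before comparing candidates with sensor alone over three independent transfections, I need (R − R_inactive)/(R_active − R_inactive) near one for sensor alone. I also need p50RhoGAP to lower the ratio and Rap1GAP1 to leave it unchanged. I will save the cuvette for GEFs, where a low start is what I want.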